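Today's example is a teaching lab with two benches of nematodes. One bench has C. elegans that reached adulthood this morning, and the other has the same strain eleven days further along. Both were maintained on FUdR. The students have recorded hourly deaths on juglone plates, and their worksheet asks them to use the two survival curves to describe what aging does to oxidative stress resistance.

Anyone rushing this worksheet may write that worms get steadily hardier with age. The older bench could indeed win, yet be well past its best, because juglone resistance can start low, crest around day 3 and then slide. Two curves cannot reveal that.

What should the class do? Raise staggered cohorts for days 1, 3, 5, 8 and 12, timed from the final molt. Test them together on fresh plates, using at least three independent sets of twenty per age, and measure the fall from the highest point.

Next, see whether chronic paraquat and heat order the ages the same way, and repeat the early juglone and heat tests without FUdR. A flip found only with juglone tells you about that assay.

Be slow to blame appetite. Greater juglone uptake in young adults is an untested idea, and resistance to strong peroxide can rise even when feeding is impaired. Laboratories also disagree about whether resistance rises after day 1, so the class must check under its own conditions.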